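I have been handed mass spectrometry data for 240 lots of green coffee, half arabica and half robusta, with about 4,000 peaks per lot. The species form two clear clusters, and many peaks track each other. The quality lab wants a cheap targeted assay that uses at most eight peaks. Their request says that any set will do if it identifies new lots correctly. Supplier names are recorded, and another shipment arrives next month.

My first thought is ordinary recursive feature elimination. Is there any reason to avoid it with classes this distinct?

There would be if I owed them a reproducible account of which compounds differ. A few peaks can sustain accuracy while pruning throws away many informative ones. Requiring survivors to clear a knee in every split would also make the result sensitive to the importance metric. For that job I would consider Gini averaged over about 20 forests and inspect early rounds. Its advantage over SHAP varies between labs, so I would check selection frequencies on matching splits.

But the request accepts any set that works. Losing a redundant peak costs the lab nothing, and two folds can choose different peaks and both be right. Predictive performance is the proper criterion, so I will proceed normally.

1. I will remove peaks that appear in blanks or have poor technical repeatability, since the assay must measure them reliably.
2. I will make five outer folds, keeping each supplier's lots together so that supplier quirks cannot flatter the result.
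3. Inside each training set, I will fit a forest, drop the least important fifth of the peaks, and repeat. Inner cross-validation, with elimination rerun in each fold, will choose a size from one to eight. Any imputation will also be learned from training data only.
4. I will score each resulting panel on its untouched outer fold, recording AUC and the error rate for each species, alongside those of the full model.
5. I will run the same procedure on all the lots to obtain one panel, transfer it to the targeted assay, and fix the decision threshold.
6. I will test that assay on next month's shipment.

My report will describe the panel as sufficient to identify the species and mention that other peaks may serve equally well.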